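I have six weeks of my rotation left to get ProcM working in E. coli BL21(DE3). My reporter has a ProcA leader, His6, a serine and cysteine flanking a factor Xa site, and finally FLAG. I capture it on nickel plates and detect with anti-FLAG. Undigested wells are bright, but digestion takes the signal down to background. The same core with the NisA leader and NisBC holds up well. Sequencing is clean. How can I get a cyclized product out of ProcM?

Your most useful experiment is to swap FLAG for HA. Both tags belong to the peptide that ProcM must process, and FLAG puts a dense, acidic patch next to the ring. Success with NisBC does not show that ProcM can accept it, and neither the matching leader nor ProcM's broad natural range guarantees that it will. An active enzyme can look dead on this substrate.

1. Read through everything after the leader, linkers included, and mark any other concentrated charge near the ring.
2. Build the His6/HA reporter without altering the leader or ring. Express it in parallel with your FLAG reporter.
3. Prepare background controls for the new construct: one without ProcM, one with the serine changed to alanine, and one with the cysteine changed to alanine.
4. Capture each sample on nickel, treat paired wells with factor Xa or buffer, wash, and detect with the matching antibody. Percent resistance is 100 × digested signal / mock-digested signal. A thioether holds the detected tag on the plate after cutting, so look for resistance above all three controls.
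5. Try threonine in place of the serine. Once dehydrated, it is less prone to close spontaneously, so reduced but persistent resistance points to enzymatic cyclization.
6. If the HA reporter stays at background and no other charged tag remains to exchange, give ProcM a natural substrate. Check for a loss of 18 Da per dehydration, and confirm rings by fragmentation because cyclization does not alter mass.
7. Repeat the assay in whatever fusion you ultimately need. For phage, link the precursor to the C-terminus of pIII, where it remains in the cytoplasm with the enzyme before assembly. Sec-exported N-terminal fusions are likely to show no rings.

The case for HA is thin, and features of FLAG other than charge could be responsible. Your parallel cultures will show whether the tag matters here.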